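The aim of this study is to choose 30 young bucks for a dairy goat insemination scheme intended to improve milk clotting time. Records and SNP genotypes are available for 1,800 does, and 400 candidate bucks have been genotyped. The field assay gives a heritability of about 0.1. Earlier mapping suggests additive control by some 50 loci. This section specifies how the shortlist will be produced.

We will test a tuned random forest against GBLUP before shortlisting any buck. With about 50 additive QTL, trees can exploit large loci that GBLUP's equal marker variances dilute, and few records with low heritability favour this advantage.

Because support comes from one simulation design, we will simulate our population with 50, 100 and 5,000 QTL. After separate tuning, we will compare next-generation accuracy across 20 paired replicates. Forests deteriorate as QTL multiply, whereas GBLUP holds steady. The forest will pick the 30 bucks only if it leads at the QTL numbers our mapping supports.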